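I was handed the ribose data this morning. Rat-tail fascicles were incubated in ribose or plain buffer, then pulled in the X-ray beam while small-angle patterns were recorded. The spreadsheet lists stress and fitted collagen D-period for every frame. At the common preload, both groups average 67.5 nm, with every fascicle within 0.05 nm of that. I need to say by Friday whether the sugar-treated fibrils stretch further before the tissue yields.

Fibril strain depends on where the period starts as well as where it ends. If glycation had shortened my starting period by a nanometre or two, as methylglyoxal can, that would rival a native fibril's whole extension to yield, roughly 2.4 nm. I would then have to compare absolute D and stiffness in MPa/nm. But both my groups start at 67.5 nm, so there is no offset to mistake for extra reach. I'll calculate (D − D₀)/D₀ from each fascicle's own preload period, D₀, and compare yield strains as usual.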